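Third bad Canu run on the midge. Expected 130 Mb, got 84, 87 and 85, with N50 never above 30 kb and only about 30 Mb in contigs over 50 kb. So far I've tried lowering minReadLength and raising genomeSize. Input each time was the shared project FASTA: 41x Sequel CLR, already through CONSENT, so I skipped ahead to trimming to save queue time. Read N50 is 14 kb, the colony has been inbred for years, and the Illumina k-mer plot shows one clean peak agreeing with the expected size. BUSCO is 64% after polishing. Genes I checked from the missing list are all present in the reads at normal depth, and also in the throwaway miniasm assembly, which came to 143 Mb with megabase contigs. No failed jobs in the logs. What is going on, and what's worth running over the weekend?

The likeliest cause is using CONSENT in place of Canu's own correction, which can fragment a genome this size and lose much of it, so rerun from raw reads. The mechanism is less certain, but Canu is probably rejecting true overlaps because the CONSENT reads are noisier than it expects. Skipping correction leaves you at correctedErrorRate=0.045, which allows only about 2% error per read. Miniasm tolerates much more, which would explain why it recovers the missing genes. Neither setting you changed affects that threshold.

I'd queue these in fresh directories, in priority order:

- Run full Canu on the original subreads with genomeSize=130m, corOutCoverage=100 and the default minReadLength.
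- Run Flye with --pacbio-raw, which should finish within a day. The CONSENT file will do if the originals aren't handy.
- If allocation allows, repeat trimming and assembly on the CONSENT reads with correctedErrorRate a little above twice the error measured below, or 0.105 if unmeasured. Overlapping will be slower, and this may not rescue it.

While those wait, map a few thousand CONSENT reads to your polished contigs with minimap2 -cx map-pb and inspect the de tag. Divergence around 0.02 or above supports residual error as the cause, as do heavy trimming losses in Canu's report. Good typical accuracy with heavy losses points instead to patchy correction, with reads being cut at uncorrected stretches.

On Monday, look for about 130 Mb, nearly all in contigs over 50 kb, with your missing genes restored, and polish before comparing BUSCO. Even full Canu may not beat the miniasm assembly, which is a usable fallback after two or three Racon rounds, Illumina polishing, and a check for duplication and contaminants.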